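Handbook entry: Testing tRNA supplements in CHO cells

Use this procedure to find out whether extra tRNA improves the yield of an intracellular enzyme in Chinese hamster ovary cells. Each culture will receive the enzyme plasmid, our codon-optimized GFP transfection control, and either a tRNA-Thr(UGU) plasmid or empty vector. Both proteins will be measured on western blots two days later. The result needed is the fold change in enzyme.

1. **Divide the enzyme band by its lane's total protein, and keep GFP out of the denominator.** In transiently transfected HEK293 cells, this tRNA raises codon-optimized GFP, although that reporter has almost no matching ACA codons. The same behavior in hamster cells would make an enzyme/GFP ratio understate your gain.
2. **Find out whether GFP responds in CHO cells.** The HEK293 effect may or may not carry over. Omit the enzyme plasmid and transfect GFP with your highest tRNA dose or an equal mass of empty vector, in independent replicates. A reproducible difference in GFP per total protein means you cannot treat it as neutral.
3. **Average independent transfections of the main experiment.** Total protein accounts for how much lysate you loaded, but it says nothing about plasmid uptake.
4. **Record two fold changes.** Divide each protein's loading-corrected signal by its own empty-vector value, so that either response stays visible.
5. **Choose the reference for later runs.** Adopt GFP once you have shown that neither the tRNA nor the enzyme shifts it. Until then, stay with total protein.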